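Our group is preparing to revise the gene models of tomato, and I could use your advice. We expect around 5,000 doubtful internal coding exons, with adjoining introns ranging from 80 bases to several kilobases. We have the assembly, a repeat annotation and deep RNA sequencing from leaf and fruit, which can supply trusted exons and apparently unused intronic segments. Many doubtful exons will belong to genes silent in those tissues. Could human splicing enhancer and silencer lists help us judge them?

Measure motifs in the neighboring introns as well as in each candidate. In human internal coding exons, the contrast between the two separates real exons from repeat-free unused segments with about 70% accuracy on balanced sets. That is roughly ten points better than exon-only coverage for silencers and a few points better for enhancers, because the flanks carry a signal in the opposite direction. If tomato behaves likewise, scanning candidates alone would waste that evidence. Neither the gain nor the human cutoffs can be assumed for a plant, so calibrate first.

1. From well-expressed genes, collect trusted exons and pseudo-exons, meaning intronic segments with plausible splice sites but no sign of use. Match the groups for splice-site strength, length and repeat class.
2. Keep segments of at least 46 bases with introns of at least 126 on both sides. Leave candidates with shorter introns unscored, to be judged on other evidence.
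3. Scan the sense strand with ESEcomb and ESScomb, the combined human enhancer and silencer hexamer lists, treating each separately.
4. Remove 3 bases from both ends of each segment. De is the fraction of remaining positions covered by at least one motif.
5. Skip the 20 intronic bases before the segment and the 6 after it, and take the next 100 on each side. Di is the covered fraction of those 200 bases.
6. Calculate (De − Di) / max(De, Di), entering zero when both coverages are zero.
7. On held-out segments, compare the area under the ROC curve for De alone, Di alone, the contrast and a logistic regression on De and Di. An area near 0.5 means chance performance.

If the flanks add nothing, stay with exon-only scoring, provided it beats chance. Otherwise, take the best score, fit tomato cutoffs by cross-validation and apply them to your doubtful exons.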